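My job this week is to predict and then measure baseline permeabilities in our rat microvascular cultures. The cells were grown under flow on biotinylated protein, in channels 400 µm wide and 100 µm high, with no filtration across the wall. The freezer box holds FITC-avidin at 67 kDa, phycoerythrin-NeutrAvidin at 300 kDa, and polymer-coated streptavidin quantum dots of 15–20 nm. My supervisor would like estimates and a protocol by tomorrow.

I should rank by route first, which puts the dots on top. They appear to move through cell bodies, exploiting far more area than the junctions provide. Size then settles only the order of the two junctional proteins. In units of 10⁻⁶ cm/s, I will pencil in about 10 for dots, 3 for avidin and 1 for the large conjugate. Putting dots at the bottom would miss by upwards of tenfold and make normal cultures seem leaky.

I will begin in channels without cells, verifying that intensity is proportional to concentration and that binding capacity greatly exceeds the tracer I will deliver. Otherwise the slopes could mislead me.

With cells present, I will run each tracer at about 0.1 µM in 1% albumin and record the luminal intensity, I₀. Every two minutes for about twenty minutes, I will briefly wash out free tracer and image the bound signal, I.

Because the deposit accumulates, its slope measures flux, and P = (dI/dt)(V/A)/I₀. Both intensities must represent amounts in one segment, with time in seconds. For width a and height b, V/A = ab/[2(a+b)], which here is 40 µm, or 0.004 cm.

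Then I will superimpose deposits on cell outlines and nuclei. Resting protein deposits are faint, so I will end with 10 nM platelet-activating factor. I anticipate avidin along borders, the conjugate at three-cell corners, and dots spread over cell bodies except at nuclei.

Dots stuck in thin cytoplasm would look much the same, so their permeability stays "apparent" until cell removal or a biotin-free control demonstrates capture. I will also stain the glycocalyx with lectin. Stripping it with 10 µM peroxide can raise dot permeability severalfold with little change for avidin, though peroxide may do other things.

My estimates rest on a single cell type and dot formulation, and the coating's role is unproven. Our own slopes and overlays will have the final say.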